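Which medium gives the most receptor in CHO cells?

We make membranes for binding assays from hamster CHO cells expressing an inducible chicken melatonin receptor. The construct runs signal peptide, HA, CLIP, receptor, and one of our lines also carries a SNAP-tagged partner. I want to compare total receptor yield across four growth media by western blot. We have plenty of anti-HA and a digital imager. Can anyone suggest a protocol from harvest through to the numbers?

Choose an anti-SNAP antiserum that also recognizes CLIP as your primary antibody. With your tag order, anti-HA can overlook mature, N-glycosylated receptor even after denaturation. That may be most of your yield, so you could end up selecting whichever medium accumulates the most immature protein.

1. Grow parental, uninduced and induced cells. Give an additional culture about 6 µM tunicamycin from the start of induction until harvest, checking that this dose suits your CHO line.
2. Extract with buffer containing 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Clear the extracts, heat them at 60–65 °C in reducing sample buffer and separate them on a 4–12% Bis-Tris gel. Do not boil them.
3. Transfer and probe with the antiserum. If you hope to use up your anti-HA, test it on identical samples and insist on the same band pattern.
4. Identify bands using the antiserum, since an antibody that cannot see mature receptor cannot show it disappearing. Disregard anything present in parental cells. Tunicamycin should remove the slower, mature band in favor of a faster one.
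5. Run cells expressing each construct alone. The antiserum will also detect your SNAP-tagged partner, whose bands must not overlap those you measure.
6. Subtract background and compute yield as (mature + immature) / loading signal. Compute mature / (mature + immature) as well, to see whether the medium affects processing.
7. Confirm the trend with near-saturating radioligand binding for binding-competent receptor, or a cell-impermeant CLIP substrate for surface receptor. Bright surface labeling with only an immature band suggests that your antibody is missing something.

Support for this precaution is narrow, coming from qualitative blots of one construct with one HA reagent. Your comparison in step 3 will show whether it applies. Do not count on enzymatic deglycosylation to restore HA detection, because the glycans themselves have not been shown to hide the epitope.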